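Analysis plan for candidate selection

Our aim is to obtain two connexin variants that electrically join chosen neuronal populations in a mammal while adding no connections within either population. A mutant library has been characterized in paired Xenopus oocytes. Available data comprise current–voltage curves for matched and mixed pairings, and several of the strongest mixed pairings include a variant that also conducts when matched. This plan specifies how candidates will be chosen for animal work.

**Deciding evidence.** Mammalian measurements will determine selectivity, while oocyte curves will describe gating and rectification. No candidate will be excluded solely for self-coupling in oocytes, since that behaviour can be undetectable in mammalian cells and exclusion could cost us a working pair. This discrepancy is documented for a single variant and has no established mechanism, so every retained candidate must be retested.

**Docking endpoint.** Separately transfected HEK293FT populations carrying green or far-red fusions will be co-cultured and analysed by flow cytometry for label uptake. The endpoint is 100 × dual-labelled cells / transfected cells, after doublet exclusion. Each variant will face itself, its partner, Cx36 and Cx43 in approximately six replicates. Our own incompatible pairs will be the comparator, with 1–3% and 12–25% serving as rough guides to incompatibility and compatibility. Negatives will count only when membrane localization is confirmed.

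**Functional endpoint.** We will initially dual-patch about ten pairs per condition, using Cx43/Cx45 knockout cells to remove native coupling. From a holding potential of −45 mV, one cell will be stepped from −160 to +70 mV. Junctional current at the maximum voltage difference will be tested against untransfected knockout pairs using rank-sum tests with Holm correction.

**Decision rule.** A pair will advance, whatever its oocyte result, if the mixed condition couples and both matched conditions remain at background. Confidence limits must exclude a leak threshold set beforehand for the target circuit, and inconclusive cases will receive further recordings. Unwanted coupling in mammalian cells will trigger redesign.

**Animal confirmation.** Each variant will be expressed on both sides of the circuit. Physiology and behaviour will be compared with untreated and intended-pair groups, and only the intended pair should produce a change.

**Limitations.** Indirect animal readouts may miss weak self-coupling, so we will record same-variant neighbours wherever it would confound interpretation. The docking assays do not address coassembly with endogenous Cx36.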